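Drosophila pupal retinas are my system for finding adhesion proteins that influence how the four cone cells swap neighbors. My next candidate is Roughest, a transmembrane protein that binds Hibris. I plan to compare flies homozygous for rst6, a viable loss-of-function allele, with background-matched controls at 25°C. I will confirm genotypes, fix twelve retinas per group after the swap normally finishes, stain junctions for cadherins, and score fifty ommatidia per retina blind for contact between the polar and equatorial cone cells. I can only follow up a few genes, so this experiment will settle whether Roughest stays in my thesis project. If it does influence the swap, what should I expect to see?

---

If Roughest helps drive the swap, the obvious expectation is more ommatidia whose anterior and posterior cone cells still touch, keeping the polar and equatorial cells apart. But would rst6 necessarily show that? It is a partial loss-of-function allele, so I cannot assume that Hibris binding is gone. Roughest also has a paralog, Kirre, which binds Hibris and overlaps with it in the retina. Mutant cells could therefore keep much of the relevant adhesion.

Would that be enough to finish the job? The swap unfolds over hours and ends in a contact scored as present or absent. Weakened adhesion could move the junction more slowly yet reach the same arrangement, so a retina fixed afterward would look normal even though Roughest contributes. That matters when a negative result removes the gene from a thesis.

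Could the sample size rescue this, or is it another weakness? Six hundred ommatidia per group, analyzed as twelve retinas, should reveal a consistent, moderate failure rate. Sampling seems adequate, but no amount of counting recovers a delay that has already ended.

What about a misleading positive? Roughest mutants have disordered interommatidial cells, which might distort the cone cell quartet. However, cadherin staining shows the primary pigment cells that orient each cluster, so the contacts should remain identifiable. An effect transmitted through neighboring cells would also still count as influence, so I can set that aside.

But can this comparison reveal every effect of neighbors, when they all carry the same mutation? Cells sort according to differences in adhesion. If the swap works similarly, lowering Roughest everywhere might leave the preferred arrangement intact, whereas a mutant cell beside a normal one might lose its place. The primary pigment cells belong in that argument, since their contacts with the quartet also bear on its shape. I can only suspect this mechanism, but homozygotes leave it untested however strong the allele is.

You may well see normal cone cell contacts even if Roughest matters, so I would not let that result remove it from your thesis. Make small, marked rst6 clones and record the genotype of each cone and primary pigment cell. Compare each pattern of loss with fully wild-type and fully mutant clusters, since pooling patterns could dilute a strong effect. Add a midway time point to catch a lag. If particular mixed clusters fail, keep the gene.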